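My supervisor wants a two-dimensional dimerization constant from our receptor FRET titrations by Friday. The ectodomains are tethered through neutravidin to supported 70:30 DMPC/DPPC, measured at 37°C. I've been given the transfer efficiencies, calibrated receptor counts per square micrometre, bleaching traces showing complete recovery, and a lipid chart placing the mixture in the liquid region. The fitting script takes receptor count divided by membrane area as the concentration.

Before fitting, I need atomic force scans at 37°C of the bilayer bare and about an hour after adding our usual neutravidin loading. So near melting, coupling may create gel nanodomains that the chart omits and full recovery conceals. If they exclude or collect receptors, my concentrations, and therefore my constant, are wrong. I'll also check for slower diffusion than on equally coated DMPC. The gel explanation is tentative, so I'll test whether heating reversibly clears any patches. If domains appear, I'll repeat the titration on a safely fluid composition.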